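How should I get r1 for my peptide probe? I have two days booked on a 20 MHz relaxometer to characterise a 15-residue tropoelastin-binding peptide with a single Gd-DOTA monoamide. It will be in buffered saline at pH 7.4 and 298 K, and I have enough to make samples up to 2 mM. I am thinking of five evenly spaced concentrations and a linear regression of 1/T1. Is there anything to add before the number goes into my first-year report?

Best answer: Change the spacing, and hold off on the regression. Under your conditions, this probe's r1 roughly doubles between 20 µM and 2 mM. A line is governed mostly by the concentrated samples, so its slope can be about twice the dilute value. Evenly spaced samples would miss the dilute end altogether.

1. Assay your stock for Gd, and prepare about 0.02, 0.2 and 2 mM Gd in triplicate.

2. Prepare several buffer blanks and a series of plain Gd-DOTA at the same concentrations. Measure all the T1 values at 298 K.

3. For every sample, calculate r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd. This is the step that reveals what a slope hides.

4. Give the blanks and the 0.02 mM tubes the most attention. Their rates are so close that 1% errors in them become roughly 5% in r1, and a biased blank will manufacture a trend.

5. Compare the two series. If both drift, recheck the blank and dilutions. If only the peptide rises, the dependence is real. A single slope is appropriate only when the values agree within error.

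If you see the rise, you can safely write that r1 increases with concentration and that self-association is the most likely explanation. Larger assemblies tumble more slowly, and slower tumbling raises r1 at 20 MHz. Writing "the relaxation data demonstrate aggregation" would go too far, because T1 does not identify assemblies, and there is a smaller chance that something like loosely held Gd is responsible. A firmer claim needs a free Gd test and diffusion NMR or light scattering.

For your report, plot r1 against concentration and attach the concentration, field and temperature to every value you quote.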